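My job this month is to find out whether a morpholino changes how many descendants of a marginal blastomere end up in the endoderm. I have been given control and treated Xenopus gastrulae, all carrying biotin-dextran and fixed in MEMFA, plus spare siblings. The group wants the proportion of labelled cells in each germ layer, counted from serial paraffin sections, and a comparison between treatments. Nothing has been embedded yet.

Clear both groups in pure xylene for 12–16 hours before embedding. I am putting that first because my proportions depend on keeping the yolky endoderm on the slide. If it falls out, I will undercount labelled cells there, and unequal losses could pass for a morpholino effect.

Ordinarily I would allow specimens this size 30 minutes, for fear of brittleness. Yet yolk-rich early embryos are reported to cut better after a whole night, possibly because alcohol takes that long to leave and make way for wax.

My sequence will be 70% ethanol for 24 hours, absolute ethanol for one hour, absolute isopropanol for one hour, the overnight xylene at room temperature, and paraffin at 65°C for one hour. I will cut at 8–10 μm and detect the tracer, which survives this processing, with streptavidin–alkaline phosphatase.

Nobody has given a figure for the benefit, so I will inspect sections of the siblings before committing the labelled embryos. A soft centre would send me looking for incomplete processing before I blamed excess xylene.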